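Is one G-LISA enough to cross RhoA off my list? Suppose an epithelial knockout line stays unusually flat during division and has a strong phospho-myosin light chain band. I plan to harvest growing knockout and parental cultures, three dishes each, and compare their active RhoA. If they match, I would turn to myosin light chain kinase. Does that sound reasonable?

Most people would start with growing cultures, but a match there cannot exclude RhoA. Cultured Rac1-null mouse kidney collecting duct cells have your phenotype, and their RhoA activity looks normal both unsynchronized and at G1/S. After G2 arrest with RO-3306, it exceeds that of controls. Your knockout may behave differently, but this design is the place to start.

Prepare each line in three ways:

- Leave one set asynchronous.
- Hold one at G1/S with two 18-hour treatments of 2 mM thymidine, separated by a 9-hour release.
- Hold one in G2 with 2 µM RO-3306 for 20 hours.

Lyse the G2 set as the block ends, because lines can enter mitosis at different speeds after washout. In spare wells, verify equal G2 enrichment by DNA content and cyclin B1, and make sure phospho-histone H3 is no higher in the knockout.

Then compare knockout with parental within each treatment. Keep RhoA on your list until you have the G2 measurement.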